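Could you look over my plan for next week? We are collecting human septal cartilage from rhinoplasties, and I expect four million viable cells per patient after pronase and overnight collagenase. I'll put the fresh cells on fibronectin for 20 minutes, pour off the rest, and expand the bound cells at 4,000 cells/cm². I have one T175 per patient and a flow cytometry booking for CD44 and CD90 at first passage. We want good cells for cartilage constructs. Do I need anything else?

Fibronectin captures many septal cells besides progenitors, and about half of a fresh digest can bind within 20 minutes. One flask would suit the 10% typical of articular cartilage, but you will probably need four. Here is what I would do.

First, calculate expected yield as 0.55 × viable input, which gives 2.2 million cells. Allowing 35–70% for different patients gives 1.4–2.8 million. Don't lower this if CD49e staining is scarce, because it does not predict binding.

Second, divide by your seeding density. You should expect 550 cm² and order for 700 cm², which is four T175 flasks, with extras for controls.

Third, save what you pour off and combine it with the washes. Input minus that count estimates attachment. Verify it by counting microscope fields, since any cells you lose will inflate it.

Fourth, grow those unbound cells and a portion of the original digest beside the bound cells, keeping passages matched.

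Fifth, book the cytometer for digestion day too. Culture alone makes most cells positive for CD44 and CD90, so your current booking could make any fraction look enriched. Put all three populations through bone, fat and cartilage induction as well. Bound and unsorted cells can follow each lineage, while findings for unbound cells disagree.

Sixth, let matrix decide. Culture each population in alginate for 21 days, then assess glycosaminoglycan, matrix staining, and collagens I and II. Bound cells have not been shown to outgrow unsorted cells or make more matrix, and the collagen evidence points both ways.

This advice rests on limited data, and other groups' experience is mixed, so recalibrate on your first digests and compare several patients. Unless you find a benefit, use unsorted cells for your constructs. Should you need true progenitors, add low-density cloning and confirm prolonged proliferation.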